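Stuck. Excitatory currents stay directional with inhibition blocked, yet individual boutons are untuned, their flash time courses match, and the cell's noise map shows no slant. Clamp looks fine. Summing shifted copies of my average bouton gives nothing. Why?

My best bet is that averaging removed the mechanism. Boutons with matching flash kinetics can differ in receptive field size, orientation or surround, so motion recruits them with different timing. If those properties vary along the dendrite, untuned inputs can align better in one direction. The cell's noise map can lack a slant because each bar drives many overlapping inputs, hiding their differences.

I'd check in this order:

1. Sum each bouton's own moving-bar traces, preserving real timing. A directional peak with equal charge supports this explanation. Then map individual fields with 20 µm bar noise at several orientations, looking for gradients such as fields enlarging toward where preferred motion exits. Model those fields, equalizing one property at a time to see which matters.
2. If charge is directional too, suspect input your imaging misses, particularly acetylcholine. Try 100 µM hexamethonium.
3. If tuning survives, test for poorly clamped distal dendrites, which good somatic clamp doesn't exclude. Add 50 µM D-AP5, with QX-314 in the pipette.

The initial sum needs only your existing data.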